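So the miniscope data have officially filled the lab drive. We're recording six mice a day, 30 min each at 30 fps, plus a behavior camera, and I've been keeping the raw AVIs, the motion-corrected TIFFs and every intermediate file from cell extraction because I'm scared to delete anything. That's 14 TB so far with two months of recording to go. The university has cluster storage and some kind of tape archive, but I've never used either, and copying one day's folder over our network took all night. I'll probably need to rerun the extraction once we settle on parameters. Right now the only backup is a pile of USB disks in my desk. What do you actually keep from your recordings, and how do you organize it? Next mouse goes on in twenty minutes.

Keep the raw data permanently, and treat anything you can regenerate as temporary. That means saving the miniscope and behavior videos, timestamps, metadata and notes, plus your code version, parameters, motion shifts, final footprints and traces, and any manual curation. The corrected TIFFs and extraction intermediates can go, since you can rerun from the AVIs.

For the next mouse, just make sure the acquisition computer has room, and record locally. At around 600 by 600 pixels and 8 bits, a session is about 20 GB uncompressed, so allow 150 to 200 GB for the day with behavior. If you need space now, delete the TIFFs from a few sessions whose AVIs open and are backed up. At that rate, much of your 14 TB is probably disposable, and two more months adds roughly 5 to 7 TB of raw imaging.

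Today, ask research computing for about 20 TB of project storage (scratch gets purged), tape access and help with Globus or rsync. Aim for a working copy on the cluster and an archive on tape, bundled as one tar file per session because tape handles small files badly. Verify checksums and test one restore before removing any local raw data. Until then, keep the USB disks in another building.

Copy only the raw folders each night. That should take under an hour on gigabit Ethernet, so if it's much slower, have IT check your link. For the backlog, ask whether they can load your disks directly. If space stays tight, use lossless FFV1 for the miniscope and H.264 for behavior, checking that frame counts match.

Organize it as raw/mouse/date_time, made read-only, with a matching processed tree and one spreadsheet row per session recording condition, quality and backup status. Settle your extraction parameters on three or four representative sessions, keeping intermediates only for those, then run everything on the cluster with a script that cleans up after itself.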